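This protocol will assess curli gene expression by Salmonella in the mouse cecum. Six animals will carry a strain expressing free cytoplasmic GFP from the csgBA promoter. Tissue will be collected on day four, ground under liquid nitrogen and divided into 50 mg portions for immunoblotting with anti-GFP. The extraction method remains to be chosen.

Recovering a protein from tissue invites the concern that surrounding material will keep a reagent from its target. In antibiotic screens, for example, reporter bacteria in agar can survive near a true producer, probably because the drug barely diffuses to them. With gut curli, debris may similarly obstruct formic acid, and three rounds are used because one can leave the fibers in the well.

That failure requires an SDS-resistant fiber that has to be dismantled before it can migrate. Your antibody detects free GFP, a soluble protein that is not built into curli. Ordinary extraction is appropriate, with no acid step.

1. Boil each portion in 500 µL of SDS sample buffer for 10 minutes.
2. Spin down the debris and load the supernatant.
3. Transfer as usual and look for GFP near 27 kDa.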